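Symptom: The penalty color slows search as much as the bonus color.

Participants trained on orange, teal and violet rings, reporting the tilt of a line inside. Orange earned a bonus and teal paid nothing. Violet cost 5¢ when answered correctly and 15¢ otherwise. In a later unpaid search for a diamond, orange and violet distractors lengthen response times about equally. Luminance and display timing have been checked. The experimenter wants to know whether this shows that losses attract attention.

Fix: Move the penalty onto correct responses, and score errors and timeouts as zero for all three colors. With fresh participants, a correct violet response should lose 10¢ with probability 0.8 and win 10¢ otherwise. Orange gets the opposite odds, and teal stays unpaid.

Cause: Subtract the expected payoff for missing from that for answering correctly. Violet currently gives −5 − (−15) = +10¢, so attending to it pays, which may explain the slowing. The replacement gives −6¢.

Side effects: Ignoring violet becomes the best strategy, but people told only that they can win or lose money mostly keep answering. Expect accuracy a few points below teal's, and confirm this block by block in a pilot. Make up the shortfall by drawing each target from whichever color has the fewest correct answers, settling ties randomly.

Verification: Confirm that orange still slows search relative to teal, then compare violet with each. Ask participants why their balance changed. If violet chiefly distracts those who mention color, suspect that they learned to spot it and withhold their answer.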